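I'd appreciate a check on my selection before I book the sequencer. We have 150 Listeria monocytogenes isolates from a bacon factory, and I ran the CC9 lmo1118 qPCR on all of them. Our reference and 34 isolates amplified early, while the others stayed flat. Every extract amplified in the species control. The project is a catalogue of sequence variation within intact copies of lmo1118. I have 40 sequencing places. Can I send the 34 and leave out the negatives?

Yes, send the 34 and leave the negatives in storage.

Dropping negatives causes trouble when lmo1118 stands in for membership of a strain. Close relatives can differ in whether they carry it, so a tracing investigation needs positive evidence of another clonal complex before excluding anything. Your catalogue concerns intact copies of the gene itself. An isolate that has lost it has nothing to contribute, however closely it is related to your reference. Assigning the negatives to other complexes would use reagents without improving the selection.

You can proceed in the ordinary way.

1. Confirm that the no-template and known negative controls stayed negative. Your species control already shows that each extract contains amplifiable DNA.

2. Check that the 34 curves have a normal shape and that their Ct values lie near the reference's at similar DNA input. Repeat any doubtful reaction.

3. Prepare DNA from a pure culture of each positive, and check its quantity and quality against the sequencing provider's requirements.

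4. Sequence all 34. Add the reference if you lack its genome, and keep the spare places for failed libraries.

5. Assemble the genomes and also map the reads to lmo1118. This region can assemble poorly, so inspect the reads before calling a copy broken or missing.

6. Keep the complete, uninterrupted copies, align them, and confirm that each variant has good read support. List the distinct alleles with their isolates, locations and dates.

In the report, describe the collection as copies detected by this assay. As with any PCR selection, a copy with substantial changes at a primer or probe site could escape detection. Report the 34 as lmo1118-positive isolates, since you have not measured how many isolates in the factory belong to CC9.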